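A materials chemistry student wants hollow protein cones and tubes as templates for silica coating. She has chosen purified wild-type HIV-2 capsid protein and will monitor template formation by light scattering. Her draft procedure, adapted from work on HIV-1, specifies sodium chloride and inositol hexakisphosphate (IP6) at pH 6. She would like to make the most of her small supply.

**Which change matters most?** She should replace NaCl with 1 M potassium glutamate, which triggers HIV-2 capsid assembly in minutes. Increasing NaCl, even to 3 M with IP6, is unlikely to produce anything.

**Which pH will provide her templates?** She should choose pH 7.0 for cones and tubes. Although HIV-1 protein forms cones in mild acid, hers would form mostly spheres.

**What should precede coating?** Because laboratories have had mixed outcomes, she should incubate a small portion for an hour at 37 °C and verify the shapes by electron microscopy.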